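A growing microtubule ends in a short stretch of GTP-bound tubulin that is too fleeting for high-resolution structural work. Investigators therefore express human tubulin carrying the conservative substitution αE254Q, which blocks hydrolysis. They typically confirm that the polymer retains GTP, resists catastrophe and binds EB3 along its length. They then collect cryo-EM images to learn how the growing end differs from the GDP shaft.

These checks do not establish a faithful cap mimic. Pure αE254Q grows and nucleates too fast, curves, and shows only about half the expansion of the best mimic, roughly 0.8 rather than 1.7 Å per dimer. The lattice probably amplifies a small defect repeated in every subunit.

Make Q the minority component. Begin with 2 µM αE254Q, 8 µM αE254N and 1 mM GTP. Measure seeded growth at fixed total tubulin with about 40 nM fluorescent EB3, sampling 5–30% Q closely alongside both pure mutants and isotype-matched wild type. Fit speed against Q fraction with a saturating exponential, and select the fraction giving wild-type speed and straight, evenly decorated microtubules.

Next, check the on-rate constant and properties you did not tune: nucleation, persistence length and a predominance of 13 protofilaments in glycerol-free buffer. Verify the incorporated ratio by mass spectrometry.

Take geometry from unsymmetrized reconstructions of 13-protofilament microtubules without EB3, which alters the lattice. Report it as a mimic's geometry. The starting ratio applies to human α1B/βIII, so retitrate for other tubulins or buffers.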